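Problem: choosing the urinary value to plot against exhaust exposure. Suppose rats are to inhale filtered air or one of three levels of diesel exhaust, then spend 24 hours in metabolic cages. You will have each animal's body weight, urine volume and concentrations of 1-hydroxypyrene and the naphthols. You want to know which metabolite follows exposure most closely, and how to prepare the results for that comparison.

Do not assume that nanograms excreted will track exposure better than ng/mL. In uniformly housed rats dosed orally with mixed pesticides, converting full-day concentrations to amounts barely improves the dose fit for most polar metabolites, and reportedly worsens it for other analytes. Whether inhaled hydrocarbons behave similarly is an open question, so test the conversion on your animals.

1. Keep concentration as the starting measure, and calculate amount beside it as concentration times volume. If body weights differ, use volume and amount per kilogram throughout.

2. Plot volume against exposure. If exposure shifts urine output, conversion changes the signal itself. Report both measures and go to step 5.

3. For each metabolite, take logs of concentration and volume, and subtract the relevant exposure-group mean from each value. Regress centred log concentration on centred log volume, and obtain a confidence interval for the slope.

4. Compare that interval with −0.5. Pure dilution would give a slope of −1, while concentration unrelated to volume would give zero. Below the midpoint, multiplying by volume removes more log-scale scatter than it adds. Try amount first if the whole interval is below −0.5. Otherwise retain concentration, with amount as a sensitivity analysis if the interval includes −0.5.

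5. For both measures, examine linear fit, rank correlation and separation of adjacent exposure groups. Over a wide range, the highest groups dominate linear R², so it may not rise even when scatter falls. A metabolite may also follow exposure poorly in either form.

Show the comparison in your report. Where volume is steady across groups, rank the metabolites using amount for those that clearly benefit and concentration for the rest.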